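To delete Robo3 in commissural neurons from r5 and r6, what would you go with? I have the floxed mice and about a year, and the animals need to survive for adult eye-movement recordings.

I'd use MafB-Cre, and breed Egr2-Cre (Krox20-Cre) in parallel as insurance. MafB-Cre covers r5 and all of r6, whereas the Hoxa3-Cre transgene sold as an r5/r6 driver misses caudal r6 and would leave those neurons crossing. You'll need to establish survival. Egr2-Cre;Robo3 conditional mice reach adulthood with impaired horizontal eye movements, though that driver hits r3 and r5 and misses r6. Neither needs to be specific to commissural neurons, since Robo3 expression largely provides that.

1. Check the exact MafB allele first, and cross it to Ai14 to see the boundaries at E11.5 and P0, using the Egr2-Cre r5 stripe as a landmark, since edges can vary with background. MafB is also expressed in some differentiated neurons elsewhere. Losing crossings in the caudal medulla could disrupt breathing and olivocerebellar input, confounding your recordings even if the mice survive.
2. At the same time, cross each driver to your floxed mice. Around month three, mate Cre-positive flox/+ males to flox/flox females, giving one quarter conditional mutants. Genotype for the deleted allele too, to catch germline recombination, and keep both drivers heterozygous.
3. In months four and five, stain for Robo3 at E11.5 to E12.5 and check commissures with neurofilament staining or DiI. Deletion has to precede crossing, which is why adult viral Cre won't work and tamoxifen adds needless mosaicism.
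4. Count genotypes at birth and weaning in the first few litters. If MafB mutants die, or still have plenty of Robo3, move your effort to Egr2-Cre. Hoxa3-Cre is another fallback if you have it, reported as r5 and rostral r6. For incomplete deletion alone, a flox/null combination can help.
5. Record in months seven to ten, aiming for eight to ten mice per group, with Cre-negative littermates and Cre-positive controls, especially if your allele disrupts Mafb, which abducens development needs. Measure horizontal optokinetic and vestibulo-ocular reflexes in both eyes, since loss of conjugacy is the key readout, and use vertical responses for comparison.

If your real target is the abducens internuclear pathway, or importing the MafB line would take more than about three months, go straight to Egr2-Cre. Either way, use a pigmented background, because albinism itself alters visual crossing and eye movements.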